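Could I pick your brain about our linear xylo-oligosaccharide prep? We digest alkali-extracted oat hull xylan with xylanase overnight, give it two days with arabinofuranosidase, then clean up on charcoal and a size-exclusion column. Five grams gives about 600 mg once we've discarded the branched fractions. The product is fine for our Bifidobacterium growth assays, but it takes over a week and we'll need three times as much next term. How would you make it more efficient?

I'd debranch before or during the xylanase digestion. Your biggest avoidable loss is probably the branched material, and removing arabinose early should turn more of it into product while saving a separate incubation.

1. Check your arabinofuranosidase's specificity. GH62 works well on polymer, whereas many GH51 enzymes prefer oligosaccharides and are better added with the xylanase. Doubly substituted xylose usually needs a GH43 specific for that linkage.
2. On 100 mg portions, compare your current method with overnight debranching followed by xylanase, and with both enzymes together. Sample at 2, 6 and 24 hours by TLC or HPAEC. Debranched xylan can aggregate, and it can also overdigest to xylose and xylobiose, so choose by chain length as well as yield.
3. Redigest the branched fractions. If you use GH62, a side chain on the neighbouring xylose can block it even in long digests, while GH51 can still remove that arabinose. This may not hold for your enzyme, so try each on a small aliquot and add GH51 to the prep if it gives more linear product. Fractions that still resist may carry glucuronic acid, which calls for an alpha-glucuronidase or removal by anion exchange.
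4. If little branched material remains, drop size exclusion. Wash the charcoal with water to remove monosaccharides, then elute with steps of roughly 15, 30 and 50% ethanol.

Before scaling up, compare old and new batches in one growth assay and check free sugars, which can support misleading growth. If you only need a generic short-chain mixture, price commercial xylo-oligosaccharides too, as a charcoal cleanup of those may be cheapest.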